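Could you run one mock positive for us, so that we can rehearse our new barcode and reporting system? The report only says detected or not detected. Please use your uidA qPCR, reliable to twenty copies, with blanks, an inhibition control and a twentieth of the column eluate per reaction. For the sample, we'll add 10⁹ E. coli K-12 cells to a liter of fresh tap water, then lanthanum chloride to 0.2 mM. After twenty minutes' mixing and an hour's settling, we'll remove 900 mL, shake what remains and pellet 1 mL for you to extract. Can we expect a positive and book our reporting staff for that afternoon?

A billion cells in a liter is a million per milliliter before any concentration. If the lanthanum floc carries most of them into the last 100 mL, the milliliter you pellet will hold about ten million. K-12 carries one copy of uidA per chromosome, so a twentieth of the eluate would contain roughly 500,000 copies at perfect recovery, or 25,000 times what the assay reliably detects. Poor flocculation would hardly matter. Even if nothing settled, that milliliter would contain a million cells, which the centrifuge would collect, giving up to 50,000 copies per reaction.

Lanthanum carryover is the more interesting risk. The pellet could contain about two micromoles, and lanthanum binds phosphate strongly, so it could capture DNA released during lysis or interfere with the polymerase. Losses during extraction would not show in an inhibition control added to the PCR, and they would matter if you wanted a concentration or were looking for a few cells. Here, however, much of the lanthanum should be tied up in insoluble floc, and the column washes should remove most of what dissolves. Losing 99 percent of the DNA would still leave about 5,000 copies per reaction, and losing 99.9 percent would leave 500. Partial inhibition would delay amplification without changing the wording of your report, and outright inhibition would be flagged by the control.

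Fresh tap water may also contain enough chlorine to kill the cells, but qPCR does not need them alive. Chlorine can damage DNA too, though an ordinary residual acting for eighty minutes is unlikely to remove more than four orders of magnitude of a short target. Traces of E. coli DNA in the reagents are covered by the blanks and should be far below this signal. None of these risks justifies a trial extraction, which would take as much bench work as the mock sample itself.

Yes, you can expect a result of detected. Prepare the sample as described and book the reporting staff for that afternoon.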